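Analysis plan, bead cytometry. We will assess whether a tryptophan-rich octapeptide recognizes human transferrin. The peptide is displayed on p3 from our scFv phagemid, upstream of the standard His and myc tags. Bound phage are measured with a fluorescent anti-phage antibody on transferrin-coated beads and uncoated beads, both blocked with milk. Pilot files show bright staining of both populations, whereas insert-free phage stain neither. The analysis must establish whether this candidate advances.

Classification will await a linker comparison. A hydrophobic peptide combined with a long tagged linker can bind blocked surfaces, which insert-free controls cannot reveal. We will join the unchanged peptide to p3 through three alanines, deleting the tags and any intervening amber codon. Both constructs and their peptide-free counterparts will be titrated on both bead populations at matched virion concentrations. The candidate advances if background drops while transferrin binding persists. Remaining background will prompt tests of bead material and blocker. Supporting evidence is limited to one peptide in ELISA, so rescue will not be assumed.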